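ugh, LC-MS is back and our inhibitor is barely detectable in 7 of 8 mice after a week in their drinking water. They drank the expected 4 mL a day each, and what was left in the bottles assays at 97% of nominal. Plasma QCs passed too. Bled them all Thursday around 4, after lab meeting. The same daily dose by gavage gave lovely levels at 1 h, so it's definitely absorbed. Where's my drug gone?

Your mice most likely cleared it before you bled them. They drink mostly in the dark, so on a standard light cycle, 4 pm is some nine hours after their last big drink. Your gavage sample was near peak and says little about persistence. The eighth mouse probably just drank late.

Rebleed three or four mice on medicated water about three hours after lights-off, at lights-on and at 4 pm. Good night levels would settle it. If those are low too, compare gavage curves (0.5, 1, 2, 4 and 8 hours) in naive and pretreated mice. Lower exposure after pretreatment suggests induced metabolism, while matching curves suggest clearance simply outpaces sipping.

If you need continuous coverage, use a minipump, or twice-daily dosing if the half-life allows. Chow will leave a similar daytime dip.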